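When you record light from the surface of a heart, whose light is it? A mouse's right ventricle is so thin that its voltage-dye signal probably includes the septum beneath. A late second rise then makes the ventricle seem slow to activate. Any method that cannot separate adjacent sources risks awarding both to one.

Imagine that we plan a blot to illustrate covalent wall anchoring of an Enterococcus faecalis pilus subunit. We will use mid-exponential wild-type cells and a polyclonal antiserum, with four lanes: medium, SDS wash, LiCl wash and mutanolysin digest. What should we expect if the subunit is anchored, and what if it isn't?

Look at lane four. Like the optical recording, it merges two sources: protein bonded to the wall, our ventricle, and protein lodged against it, our septum. An anchored subunit should appear mainly there. You may expect an unanchored one to show up earlier, but washes break only some interactions, and whatever they miss will be wrongly declared covalent.

So the two blots could be identical. An enterococcal subunit can appear solely in the digest even when the cells have no sortase, and what holds it there is unknown. Our four lanes can establish only tight association. Add the same four from a strain lacking both the housekeeping and pilus sortases, equally loaded. A shift towards medium or washes supports sortase-dependent anchoring. If nothing moves, fractionation cannot decide, and we must look for the linkage by mass spectrometry.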